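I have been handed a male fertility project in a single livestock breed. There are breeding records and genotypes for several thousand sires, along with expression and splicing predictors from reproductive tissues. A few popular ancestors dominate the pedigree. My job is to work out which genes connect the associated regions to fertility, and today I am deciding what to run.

With this much shared ancestry, I should allow for recessive loci, which additive testing weakens. My predictors use dosage, but that needn't stop me, because an allele can alter splicing additively and harm only homozygotes. I'll also scan with 1/0/0 and 0/0/1, retain each variant's better recessive result, and negate 1/0/0 effects. Wherever these peaks beat the additive ones, I'll put the unthresholded recessive statistics into both S-PrediXcan and coloc. This approximation has had little validation, so I'll look for inflation between peaks and insist on colocalization.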